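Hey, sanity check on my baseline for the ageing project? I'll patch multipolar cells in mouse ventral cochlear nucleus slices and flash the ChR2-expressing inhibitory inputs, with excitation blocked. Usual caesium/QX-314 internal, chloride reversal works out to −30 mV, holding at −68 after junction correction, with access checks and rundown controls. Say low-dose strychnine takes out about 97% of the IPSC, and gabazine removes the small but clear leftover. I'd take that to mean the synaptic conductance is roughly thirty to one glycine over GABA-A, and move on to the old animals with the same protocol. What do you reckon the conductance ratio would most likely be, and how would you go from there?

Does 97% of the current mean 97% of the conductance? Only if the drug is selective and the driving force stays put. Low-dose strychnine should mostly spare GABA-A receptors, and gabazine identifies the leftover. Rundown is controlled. That leaves the driving force. Do both currents really reverse at −30 mV? That number describes the solutions, and nobody has measured it at these synapses. A tiny leftover could be a small conductance, or a larger one close to its reversal.

I can't reason my way to which. A small body of experimental data from multipolar cells suggests that both currents can reverse well negative to the calculated value, glycine near −50 mV and GABA-A near −65 mV. Not every lab finds such a split, so you need to check yours.

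Why would it matter so much here? You hold at −68. Glycine would get nearly 20 mV of drive, and GABA-A just a few. So I expect a conductance ratio severalfold below thirty to one, plausibly under ten to one. At +20 mV, the same split would distort the ratio by only about a fifth. And if the measured reversals coincided, your simple current ratio would be fine.

I wouldn't move to the old animals yet. In each cell, evoke responses from about −105 to +15 mV, before and after strychnine, and finish with gabazine. Plot the strychnine-sensitive and remaining currents against corrected voltage. Find where each crosses zero, and compare their slopes at a common voltage such as −60 mV. Then use that slope ratio at both ages.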